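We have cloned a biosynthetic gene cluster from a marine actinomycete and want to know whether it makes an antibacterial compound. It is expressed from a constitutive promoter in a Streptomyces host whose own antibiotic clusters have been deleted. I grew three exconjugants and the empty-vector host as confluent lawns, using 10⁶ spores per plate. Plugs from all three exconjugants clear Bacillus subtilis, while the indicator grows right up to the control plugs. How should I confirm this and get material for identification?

Keep your confluent lawns and take the zones as good preliminary evidence that the cluster yields an active product.

Heavy inoculation causes trouble when you test something that imitates starvation, such as an ATP drain, against a control able to make the same antibiotics. Crowding can then induce the control, probably through nutrient depletion, and you would plate about 10³ spores to separate the strains. Your control has lost its native antibiotic clusters and never received the new one. Crowding cannot turn on genes that are absent, so sparse plating has nothing to uncover here.

I would proceed in the standard way.

1. Verify by PCR or sequencing that each exconjugant carries the whole insert, since large clones sometimes rearrange.
2. Repeat the lawns from fresh spore stocks, matching the inoculum, agar volume, temperature and harvest time across strains.
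3. Assay equal-sized plugs alongside uninoculated agar and a known antibiotic disc. Reports on how density affects production are mixed, so retain the empty-vector host in each run and check that it remains inactive.
4. Record zone diameters for each exconjugant, treating separate cultures as the replicates.
5. Extract the mycelium and agar, including the control and a medium blank, and analyse them on one LC-MS instrument. Look for signals shared by all three exconjugants and missing from the other samples.
6. Grow a larger batch of dense plates, fractionate the extract and test each fraction against the indicator. Purify the compound that tracks with activity for accurate mass measurement and NMR.
7. Delete a core biosynthetic gene from the construct and confirm that both the compound and the zone disappear.

If the activity and the chemical signal both depend on the intact cluster, you can assign the antibacterial product to it.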